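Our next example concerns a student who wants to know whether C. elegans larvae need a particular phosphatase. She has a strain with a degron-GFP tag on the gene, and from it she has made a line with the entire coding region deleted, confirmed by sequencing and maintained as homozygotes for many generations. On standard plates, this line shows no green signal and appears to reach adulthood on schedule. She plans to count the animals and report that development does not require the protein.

Score the line beside its parent, just as she intends. Follow at least 100 synchronized animals of each, record their stages daily through day four, and look at the adult gonads. If the two match, she can conclude that the phosphatase is dispensable for larval development under these conditions.

Now, when would a dark, healthy worm deserve more suspicion? It would if we had removed the protein using auxin and wild-type TIR1. In that experiment the gene keeps making protein, and what escapes destruction may be enough. IAA and K-NAA can even disagree about whether the larvae arrest while both clear the visible GFP. We would test each separately at 4 mM, with matched controls, before believing a negative.

But look at why her worms are dark. The coding region is gone. They cannot make the phosphatase, and their homozygous mothers had none to pass on. Nothing in her result depends on how well an auxin works, so auxin plates would add nothing. She should finish her counts and report them.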